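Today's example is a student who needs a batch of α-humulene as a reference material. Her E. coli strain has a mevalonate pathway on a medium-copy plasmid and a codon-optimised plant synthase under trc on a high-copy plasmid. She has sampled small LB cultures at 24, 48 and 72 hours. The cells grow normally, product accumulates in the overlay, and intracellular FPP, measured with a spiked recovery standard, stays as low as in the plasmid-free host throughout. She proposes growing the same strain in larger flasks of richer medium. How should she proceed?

Before committing to a large batch, ask whether the last enzyme keeps up. An introduced mevalonate pathway can deliver FPP faster than a trc-driven synthase consumes it. FPP then accumulates and inhibits mevalonate kinase. In such a strain, you would move the synthase to T7 in a DE3 host before spending time on the medium.

Now look at her measurements. FPP stays at background for the whole run, so her synthase is consuming what it receives. There is no backlog for extra enzyme to clear and no excess feedback to relieve. She should keep the trc strain and carry on as proposed.

First, she prepares Terrific Broth with 4% glycerol and fills each flask to a quarter of its capacity, which means 500 mL in a two-litre flask. She adds the antibiotics for both plasmids and inoculates from a fresh starter.

Second, she induces the growing cells with her established IPTG concentration and adds one-fifth volume of nonane, here 100 mL. Nonane will be much easier to remove than dodecane.

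Third, she shakes the cultures at 30°C for 72 hours after induction. These are serviceable conditions, although they may not be the best ones for her strain.

Fourth, she samples the overlay at 24, 48 and 72 hours and quantifies the product by calibrated GC. Titre is overlay concentration multiplied by overlay volume and divided by aqueous culture volume. She must use the overlay volume that remains, since evaporation concentrates the sample.

Fifth, she collects and dries the overlay, evaporates it under reduced pressure and purifies the residue on silica with hexanes.

The mass recovered from the first flask tells her how many more to grow. Should she later want a higher titre, low FPP points her towards precursor supply or expression burden.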